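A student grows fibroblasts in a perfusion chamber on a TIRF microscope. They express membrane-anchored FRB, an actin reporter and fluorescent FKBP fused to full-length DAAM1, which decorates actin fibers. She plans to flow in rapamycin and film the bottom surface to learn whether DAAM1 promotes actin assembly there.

**Why might her plan show little?**

Actin can retain DAAM1, keeping it from diffusing to FRB. An undelivered formin would look inactive.

**What should she perfuse instead?**

She should combine 500 nM latrunculin A with 1 µM rapamycin for about 15–20 minutes, until actin foci appear and DAAM1 reaches the membrane. Dismantling the filaments frees it for capture.

**How does she then observe assembly?**

She should exchange the chamber three times within about three minutes with warm, latrunculin-free medium containing 1 µM rapamycin, then film immediately. Regrowth starts within two to three minutes.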